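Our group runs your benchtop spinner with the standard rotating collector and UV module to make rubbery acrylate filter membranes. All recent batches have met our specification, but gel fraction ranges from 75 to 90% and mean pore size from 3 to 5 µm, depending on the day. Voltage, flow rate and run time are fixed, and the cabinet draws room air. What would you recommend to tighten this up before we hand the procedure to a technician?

Control the cabinet air first, since room humidity and temperature are the likeliest sources of daily drift. You're meeting specification, so modest changes should do.

1. Log both, then hold them within about 5 percentage points and 2 °C of a good day's values. Use dry air or a room dehumidifier, keeping the exhaust running.
2. Standardize lamp warm-up and check irradiance at the collector daily.
3. Add a fixed post-cure, ideally under nitrogen, to even out gel fraction. It won't undo fusion that has already altered the pores.
4. Fix solution age, drum speed and gap, and record mat weight per area.

Before changing anything, test three pieces of one mat, since measurement scatter may explain some of the spread. Then have the technician run three batches from the written procedure.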